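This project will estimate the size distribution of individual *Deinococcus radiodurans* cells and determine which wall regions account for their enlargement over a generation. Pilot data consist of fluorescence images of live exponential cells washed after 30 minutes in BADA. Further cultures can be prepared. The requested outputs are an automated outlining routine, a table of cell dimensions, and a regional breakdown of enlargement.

Most analysts would first segment the green channel, expecting bright cross-walls to divide neighbors. Here that would merge sisters, undercount cells, and inflate sizes, because growing septa take up essentially no BADA under these conditions.

We will therefore collect new images with 15 µM Nile Red added halfway through labeling, and define cells by their membranes. Because the dark-septum pattern is sparsely documented, we will verify it in separate channels. Green-only pilot images will not supply cell dimensions.

For the regional breakdown, we will sample at washout and one measured doubling later. Each sample will comprise 40–50 recently separated, symmetric pairs without septal ingrowth, drawn from independent cultures. Ellipse fits will give green and red-only lengths for single starting cells and, afterward, for the exterior of daughter pairs, where the original septum now lies. Newly formed septa will be omitted.

Green gains will be assigned to peripheral wall and red-only gains to septum-derived wall, each assessed by Mann–Whitney test. These assignments require stationary label and unimpaired doubling.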